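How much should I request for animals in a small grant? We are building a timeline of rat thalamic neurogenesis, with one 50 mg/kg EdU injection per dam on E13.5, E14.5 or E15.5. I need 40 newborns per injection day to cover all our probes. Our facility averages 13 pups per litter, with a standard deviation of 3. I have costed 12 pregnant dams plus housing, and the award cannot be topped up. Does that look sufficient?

A quick costing from those records would count pups that may never be born. Your facility's average comes from untreated pregnancies, whereas EdU above about 25 mg/kg can reduce litters after just one exposure. Your later injection days are not reliably protected. As illustrations only, losing a quarter of the pups would raise dam costs by about a third, and losing half would double them.

The cheapest remedy is to write 25 mg/kg into the proposal. Neurons label well at 10 to 25 mg/kg, with little change in litter size.

Then find the smallest n per day for which n × L × r − 1.645 × s × √n reaches 40. Here L is 13, s is 3, and r, the share of pups retained, starts near one. Four dams give about 42 pups or more with roughly 95% assurance. Your twelve are therefore reasonable at the lower dose, provided four independent litters per day suit your analysis.

Neither the threshold nor the loss is well established, so stagger purchases and recalculate after the first deliveries.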